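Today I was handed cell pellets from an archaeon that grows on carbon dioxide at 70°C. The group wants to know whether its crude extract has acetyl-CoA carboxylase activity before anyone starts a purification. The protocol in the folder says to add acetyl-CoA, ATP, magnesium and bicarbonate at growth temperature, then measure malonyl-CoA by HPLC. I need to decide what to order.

I doubt that I can count on malonyl-CoA lasting in extract at 70°C. Simple hydrolysis could leave me with no product peak from a perfectly good enzyme. The fixed carbon would then be in malonate, so that is where I will look first.

I need NaH¹³CO₃, MTBSTFA, malonate and malonyl-CoA. I will supply the labeled bicarbonate at 40 mM and quench at 0, 5 and 10 minutes, with parallel tubes missing ATP or acetyl-CoA. Hot acid could drive the label off as carbon dioxide, so I will just dry under nitrogen. Each residue gets equal volumes of MTBSTFA and anhydrous acetonitrile for 30 minutes at 70°C before GC-MS.

I calculate malonate's [M−57]⁺ ion at m/z 275, or 276 with label. My unlabeled standard will give the retention time and the natural M+1 share to subtract. I want a rising excess that needs both omitted ingredients, which would be a qualitative yes.

I am extrapolating from limited experience with methylmalonate, so I will also spike malonyl-CoA into hot extract. If it persists, the HPLC protocol will do. If it vanishes without giving malonate, I will follow downstream products.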